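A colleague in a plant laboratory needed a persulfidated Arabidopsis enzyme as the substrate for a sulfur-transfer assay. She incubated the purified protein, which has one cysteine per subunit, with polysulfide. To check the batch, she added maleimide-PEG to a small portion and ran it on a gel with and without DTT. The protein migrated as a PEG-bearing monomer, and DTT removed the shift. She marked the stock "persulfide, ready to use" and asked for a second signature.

Batches are usually approved on this reversible shift, but labeling can change the material being checked. Polysulfide can join subunits through a sulfur bridge that breaks during maleimide-PEG treatment, so even an entirely dimeric stock could give her result. She has evidence of sulfur incorporation only. Before signing, run an unlabeled aliquot of the stock beside her two samples on non-reducing SDS-PAGE, without boiling. In that lane, divide dimer intensity by dimer plus monomer intensity to estimate the crosslinked fraction. Her description of the stock is supported if that lane shows monomer.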